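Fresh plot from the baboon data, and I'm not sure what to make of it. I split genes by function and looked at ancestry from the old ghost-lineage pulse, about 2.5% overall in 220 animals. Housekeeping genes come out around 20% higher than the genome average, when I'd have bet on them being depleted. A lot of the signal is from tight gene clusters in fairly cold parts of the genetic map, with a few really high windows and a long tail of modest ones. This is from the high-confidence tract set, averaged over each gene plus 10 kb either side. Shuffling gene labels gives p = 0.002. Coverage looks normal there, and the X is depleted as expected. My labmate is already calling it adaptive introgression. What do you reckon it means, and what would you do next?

My bet is easier tract detection in cold regions, with a few clusters then being counted many times over. The excess is only about 3.0% versus 2.5%, and I wouldn't call it adaptive yet.

Low recombination preserves longer tracts, which pass a high-confidence filter more readily. With an old, rare pulse, gene-sized windows can therefore depend heavily on the caller, and averaging 220 animals can't recover a short tract missed in every carrier. Neighbouring genes also share tracts, so shuffling labels treats one introgressed haplotype as many independent observations and makes the p-value too small. Normal coverage and a depleted X don't rule out either problem.

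I'd work through it in this order:

1. Relax the confidence threshold, and also use mean posterior ancestry. If the gap shrinks as the rest of the genome catches up, detection bias is likely.
2. Merge overlapping gene windows, drop each cluster in turn, and get an interval from a block jackknife, using blocks of several megabases that exceed your long tracts. If removing two or three clusters erases the excess, you have a few interesting loci and no general housekeeping effect.
3. Replace the shuffle with circular shifts of the ancestry track along each autosome, which preserve clustering. Also compare against other genes matched for recombination, gene density and callable sequence, using an autosomal baseline since the X lowers the genome average.
4. If it survives, run a second caller and interpret only the scales where the maps agree, which may be megabases. Callers can share biases, so also simulate a neutral pulse with your genetic map and background selection, and run both on it. Include a no-pulse control, because without a donor genome, old haplotypes from incomplete lineage sorting can pass as ghost ancestry.

The first three should take about a day and may settle it. If the highest windows remain outliers across callers and thresholds, check them for collapsed paralogues and inversions, then look for a single donor haplotype at high frequency with sweep signatures. That would give your labmate a case for those loci, although masking of recessive deleterious variants can also raise introgression in cold, gene-dense regions and belongs in the simulations.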